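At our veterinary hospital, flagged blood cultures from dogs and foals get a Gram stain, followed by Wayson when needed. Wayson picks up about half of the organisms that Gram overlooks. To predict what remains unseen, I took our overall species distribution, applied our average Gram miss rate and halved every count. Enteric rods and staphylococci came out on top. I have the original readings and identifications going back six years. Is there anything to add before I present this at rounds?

You halved every count, which assumes that Wayson rescues all organisms equally. Together with an average Gram miss rate, that merely hands back your starting distribution. Wayson tends to reveal most overlooked Gram-negative rods but few overlooked yeasts, and such differences can outweigh prevalence.

Redo the table from the original readings, without control samples. For each organism group, count first-smear detections (G), Wayson-only detections (W) and isolates seen on neither (M), separating Candida albicans from other yeasts. Present rescue as W/(W+M), double misses as M/(G+W+M), and each group's portion of all M. To forecast for dogs or foals alone, weight that host's prevalences by the double-miss rates and normalise to one. Check that rescued, missed and no-growth cultures sum to your initially negative smears, and show confidence intervals because the counts will be small.

In adult human patients, a reasonable working expectation is that about half of twice-missed isolates are yeasts, largely C. albicans. It is not established for animals, so treat it as a reason to look for yeasts in your own records.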